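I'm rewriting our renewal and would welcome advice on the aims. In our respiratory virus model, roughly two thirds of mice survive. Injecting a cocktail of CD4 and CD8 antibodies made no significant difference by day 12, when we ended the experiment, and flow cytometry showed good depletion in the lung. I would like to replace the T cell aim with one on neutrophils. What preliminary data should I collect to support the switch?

Your cocktail result cannot yet justify cutting that aim. An unbalanced T cell response can be deadlier than none, so removing both subsets may conceal the cost of removing either.

Repeat with concurrent isotype, anti-CD4, anti-CD8 and cocktail arms, powered for the single antibodies. Sustain depletion to about day 21, recording daily weights and survivors' final lung virus. Findings vary between models, and the cocktail is sometimes worst, so check the ordering in yours. Cut the aim only if confidence intervals for all three treatments exclude meaningful changes in survival, recovery and clearance.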